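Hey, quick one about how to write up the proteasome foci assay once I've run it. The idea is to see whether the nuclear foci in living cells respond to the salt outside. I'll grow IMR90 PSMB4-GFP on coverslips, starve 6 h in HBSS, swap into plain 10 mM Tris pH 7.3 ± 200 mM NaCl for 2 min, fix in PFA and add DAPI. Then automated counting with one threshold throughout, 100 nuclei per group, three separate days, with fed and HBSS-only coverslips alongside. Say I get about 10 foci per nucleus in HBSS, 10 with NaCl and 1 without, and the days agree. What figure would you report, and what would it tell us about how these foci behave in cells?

Your counter detects local GFP brightness above a threshold, so foci could vanish because they disperse, leak away or become too dim. Plain 10 mM Tris is roughly 20 mOsm, against about 280 for HBSS, so the cells will swell and membrane rupture is a fair worry. To explain the drop, though, about nine cells in ten would have to rupture and lose their foci within two minutes. Spread fibroblasts can accommodate considerable swelling by rounding and unfolding membrane, and generally tolerate such a brief exposure. Retained, diffuse nuclear GFP would also argue against leakage.

Swelling could dim persistent foci below your fixed threshold. That might cost you some borderline spots, but a tenfold loss would require nearly all of them to be near the cutoff, and you would still see faint puncta in the images. True dispersal would leave smooth nucleoplasm.

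The remaining question is what the cells sense. Removing NaCl removes almost all the external osmolyte, so water enters and lowers protein concentration, crowding and internal ionic strength together. That is a real response to outside salt, most likely through tonicity, but it doesn't establish that the foci need NaCl itself. If you want to make that distinction, substitute roughly 350 mM sucrose, which I would expect to preserve them.

I would report about 90% fewer foci after two minutes without NaCl, at 1 versus 10 per nucleus, showing the three daily means alongside the HBSS value of 10. The matching NaCl and HBSS counts show that the swap into Tris does not itself remove them. You can say that starvation-induced proteasome foci disperse rapidly when living cells enter salt-free, hypotonic buffer and are maintained with 200 mM NaCl. That fits labile, condensate-like assemblies, although it does not by itself prove phase separation.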